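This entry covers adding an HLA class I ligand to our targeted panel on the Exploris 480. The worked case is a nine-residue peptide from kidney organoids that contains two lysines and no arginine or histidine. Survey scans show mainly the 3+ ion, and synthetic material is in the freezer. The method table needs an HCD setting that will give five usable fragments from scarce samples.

Most people would lower NCE from 30 to about 22, which may still be far too high.

1. Count Arg, Lys and His. Three charges exceed two basic residues, leaving a proton free to promote cleavage.
2. Expect the mid-teens, perhaps ten units below the 2+ optimum. Five specific fragments can already be abundant there.
3. Sweep the infused standard from 4 to 42 in twos, because counting only gives an estimate.
4. Maximize the fifth strongest fragment's absolute intensity, considering those at least three residues long. Ignore surviving precursor, since depleting it can destroy long fragments.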